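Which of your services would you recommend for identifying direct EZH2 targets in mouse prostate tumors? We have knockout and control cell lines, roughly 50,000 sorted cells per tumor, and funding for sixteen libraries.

I'd recommend CUT&RUN paired with RNA-seq, whichever provider you use. CUT&RUN works with 50,000 cells, too few for conventional ChIP-seq, and RNA-seq shows which bound genes respond to EZH2 loss.

I would divide the sixteen libraries this way:

- Use six for RNA-seq, with three control and three knockout sorted tumors, at about 30 million reads each. Genes that switch on in knockout monolayers, such as Hox genes in mouse lung cancer, can stay silent in tumors. Prostate may differ, so compare candidates in your lines by RT-qPCR.
- Use four for EZH2 CUT&RUN, with two per genotype and about 500,000 cultured cells each. The knockout is your best specificity control.
- Use one for H3K27me3 CUT&RUN in a control line to confirm that binding coincides with repressed chromatin.
- Use five for sorted tumors, with H3K27me3 from two mice per genotype and one IgG control. The histone mark is more reliable than EZH2 at low input, and some promoters may keep it after deletion.

Request 10 to 15 million paired-end reads per CUT&RUN library, a spike-in and broad peak calling. Your best candidates are genes that carry EZH2 and H3K27me3 in controls, then lose the mark and rise in knockout tumors. Keep bound genes lacking H3K27me3 as a separate list, since EZH2 can have activating roles in prostate cancer.

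If you lack knockout tumors, graft both lines, or profile them in culture and treat the targets as provisional. If yields fall toward 10,000 cells, CUT&Tag is a good alternative for H3K27me3. Before sorting, get the provider's freezing protocol and confirm that their EZH2 antibody works in mouse CUT&RUN.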